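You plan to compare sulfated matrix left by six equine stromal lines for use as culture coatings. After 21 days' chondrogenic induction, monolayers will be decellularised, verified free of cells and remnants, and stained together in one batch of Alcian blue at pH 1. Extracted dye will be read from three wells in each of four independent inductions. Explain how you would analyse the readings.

Model answer: Variation between dye batches is no concern, since all wells share one.

Extraction does collapse a whole well into one value, which exaggerates a component if something else contributes. Summed EEG peaks, for instance, overstate a sensory response when the participant's rating task adds peaks too. In intact monolayers, blue inside cells can similarly make a poor matrix producer equal a good one, so location must be scored first and only extracellular stain counted.

That error requires cells to be present during staining. These wells contain only the coating, which is the very thing being compared.

I would therefore use the absorbances directly. After subtracting a stained, unseeded blank, I would average each set of three wells, giving four independent values per line. I would then compare lines by analysis of variance, with induction as a block, and report differences with confidence intervals.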